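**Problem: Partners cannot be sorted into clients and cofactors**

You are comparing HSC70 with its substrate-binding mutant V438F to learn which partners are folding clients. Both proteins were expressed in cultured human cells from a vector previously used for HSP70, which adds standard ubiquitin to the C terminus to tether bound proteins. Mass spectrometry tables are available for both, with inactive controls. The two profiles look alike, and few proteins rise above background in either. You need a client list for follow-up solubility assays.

**Likely cause:** The fused ubiquitin still has lysine 48. This can wipe out the HSC70 partner list even in a vector that serves HSP70 well, probably by seeding chains that target the conjugates to the proteasome. Clients are recognized by their loss with V438F, so an empty reference list makes sorting impossible. Similar profiles in this setting say nothing about substrate binding.

**First check:** Read ubiquitin codon 48 in the plasmid sequence. Do this before changing linkers, depleting endogenous HSC70 or concluding that the cells contain few clients.

**Remedy:**

1. Introduce K48R into the ubiquitin of both the reference and V438F baits. This is the essential repair, and looser thresholds cannot substitute for it.
2. Prepare a matched ΔGG control for each by deleting ubiquitin's final two glycines. Include a ubiquitin-only construct.
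3. Confirm by immunoblot that conjugate ladders form with active bait and are absent with ΔGG.
4. Perform about twelve active and twelve ΔGG isolations per bait under denaturing conditions.
5. Correct intensities for bait recovery and replace missing values from the lowest 5% of intensities. Take the ratio of the active mean to the ΔGG mean.
6. Calculate p-values from 1,000 random reassignments of the labels. Accept hits at a 5% false discovery rate, remove ubiquitin-only hits and give priority to those seen in independent repeats.
7. Verify that the reference bait recovers HOP, HIP and HSP90.
8. Classify partners lost with V438F as likely clients. Expect roughly half to disappear while the major co-chaperones remain.

**Limits:** Support for this fix comes from one cell line, and yields depend on cell state and replication. Proteasomal loss has not been shown directly. An optional, unvalidated check is to compare wild-type and K48R ladders before and after a short proteasome inhibitor treatment.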